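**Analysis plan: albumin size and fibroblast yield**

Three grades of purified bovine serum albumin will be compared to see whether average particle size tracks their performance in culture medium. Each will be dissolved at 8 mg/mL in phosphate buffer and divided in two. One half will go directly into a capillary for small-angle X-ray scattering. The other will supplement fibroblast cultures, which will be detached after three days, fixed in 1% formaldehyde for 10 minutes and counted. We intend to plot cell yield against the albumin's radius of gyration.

The natural first choice is to fit the scattering curves as they come and count the fixed cells in a chamber, and that is correct here.

Formaldehyde spoils a size measurement when purified albumin is itself exposed to the cell-fixing dose. At 1%, it aggregates the protein within 10 minutes, so scattering reports particles that are too large. In this design, however, the albumin in the capillary never meets fixative. Only the harvested cells do, after growth has ended, and their number does not depend on their proteins keeping a native shape.

We will therefore subtract the buffer background and plot the natural logarithm of intensity against the square of the scattering vector, q. The radius of gyration is the square root of minus three times the slope, fitted where q times that radius stays below about 1.3. Cell yield will be the counted concentration multiplied by the suspension volume, corrected for dilution. We will fix the cells as proposed and plot the two quantities for each grade.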